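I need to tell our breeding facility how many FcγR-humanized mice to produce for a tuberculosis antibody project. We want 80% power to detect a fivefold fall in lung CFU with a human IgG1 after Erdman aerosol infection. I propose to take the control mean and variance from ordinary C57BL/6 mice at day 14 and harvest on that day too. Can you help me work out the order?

That calculation would overstate your control burden and could leave you short of mice. Untreated humanized animals fall below wild-type lung counts at two weeks, catching up by four, so a fivefold fall may be harder to resolve.

Plan instead on about 18 CFU, 50 μg of antibody intraperitoneally on days −1 and +10, and lungs at about day 21, which works in this strain. Obtain the standard deviation, s, of log10 counts from humanized controls on that schedule. Then order 16 × (s/0.7)² + 1 mice per arm, rounded up.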